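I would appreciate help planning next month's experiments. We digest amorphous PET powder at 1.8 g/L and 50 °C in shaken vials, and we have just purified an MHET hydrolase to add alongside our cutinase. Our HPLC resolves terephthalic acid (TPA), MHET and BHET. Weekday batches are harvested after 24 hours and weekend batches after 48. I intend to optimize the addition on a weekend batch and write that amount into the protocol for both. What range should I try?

You have two harvest times, and they may need different doses. A free MHET hydrolase can interfere with PET breakdown from the beginning, even at the bottom of your range. Its benefit comes only once enough MHET would have accumulated to inhibit the cutinase. Your weekend optimum could therefore do worse on weekdays than adding nothing. Results elsewhere are inconsistent, so use this plan to find out for your enzymes.

1. Keep the cutinase and solids at their working levels. Set up replicate vials with zero, one, two, three and six molecules of MHET hydrolase per six of cutinase.
2. Sample every condition at 12, 24, 36 and 48 hours. This matters most, because any crossover may come only in the last interval. Carry on if the curves are still approaching each other.
3. Add up the moles of TPA, MHET and BHET. Multiply by 192.2 g/mol and divide by the starting PET mass to get conversion. Purity is TPA's share of the sum, and TPA yield is conversion times purity. Keep all three, since purity can climb while conversion falls.
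4. Express each conversion relative to cutinase alone at that hour. Anything under one shows net interference.
5. Choose separately for 24 and 48 hours, then confirm both choices in a fresh ratio series. For conversion, you may find that zero wins on weekdays and roughly one per three wins on weekends.
6. To separate the two effects, add catalytically inactive MHET hydrolase, which tests interference without clearing MHET. Also spike cutinase-only vials with realistic MHET levels, subtracting the spike from the products, to see how much inhibition there is to relieve.

If weekdays demand both speed and purity, screen several fusions of the two enzymes against equimolar cutinase over full time courses, expecting many to fail. Repeat the dosing work if you raise the solids, because more MHET will accumulate.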